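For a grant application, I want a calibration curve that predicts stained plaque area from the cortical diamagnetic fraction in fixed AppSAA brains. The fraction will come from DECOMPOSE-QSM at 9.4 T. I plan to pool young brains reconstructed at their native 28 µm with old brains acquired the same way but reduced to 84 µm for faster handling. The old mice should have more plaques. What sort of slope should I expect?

Each point on my curve begins as a multi-echo signal that the pipeline splits into paramagnetic (PCS) and diamagnetic (DCS) estimates. The fraction is |DCS|/(|DCS|+PCS), so it inherits whatever moves either one. I might have hoped that resolution would cancel in a ratio, but downsampling this tissue raises PCS and lowers |DCS|. The fraction falls.

That downward push would land only on my old, plaque-rich brains. A true positive slope could be flattened or even reversed, and I might wrongly blame iron accumulating with age. I cannot expect a meaningful slope from that mixture.

I will crop the young brains' k-space to 56 and 84 µm at the same field of view, then rerun unwrapping, background removal, inversion and decomposition. Following identical cortical regions across sizes, without vessels or artifacts, will show how far the points move.

Any bias tied to plaque size or load will survive matching, so I will check predictions against held-out stained brains. I will fit the curve using only 84 µm maps and specify that resolution and pipeline for its use.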